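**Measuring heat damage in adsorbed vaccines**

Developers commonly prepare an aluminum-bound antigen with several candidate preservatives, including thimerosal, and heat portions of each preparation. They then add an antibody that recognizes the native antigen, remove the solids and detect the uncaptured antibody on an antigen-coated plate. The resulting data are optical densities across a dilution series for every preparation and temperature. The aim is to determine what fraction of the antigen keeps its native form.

Reading every series against one preservative-free standard risks overstating potency and overlooking damage. Thimerosal remains in the supernatant, and on the plate it can reduce the highest attainable optical density (OD) and alter the slope. Injury to the coating antigen or antibody is suspected. Because weak color signifies abundant antigen, interference can pass for potency. The magnitude of this error is unknown, and normalizing to starting values need not remove it when curve shapes differ.

The remedy is **a separate unstressed reference for every formulation**, identical in antigen, adjuvant, buffer and preservative.

1. Set coating and antibody concentrations by checkerboard titration, and select dilution steps of about 1.5- to 2.2-fold that span the curve.
2. Inspect unconstrained curves of unstressed material with and without each additive. Sharing a standard is justified where they coincide.
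3. Hold each reference at 4 °C, then process it beside its heated counterparts at the same dilutions.
4. Block the suspensions 1:1 in casein containing 0.05% Tween-20 for one hour. Dilute serially, add antibody and rotate overnight at 4 °C. Centrifuge for three minutes at 1,600 × g and assay the supernatants.
5. Model each reference as OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal antigen concentration. For its heated counterparts, allow only EC50 to vary.
6. Compute the percentage remaining as 100 × reference EC50/sample EC50.

Verify that heated samples conform to their reference's shape. Within each formulation, demand 80–120% recovery of known dilutions and a relative standard deviation of at most 20%. Establish the quantification limit, which may lie around a quarter of nominal concentration.

Genuine destabilization still shows: thimerosal can lower the half-loss temperature by several degrees. Daily variation can reach a few degrees, so compare formulations within a run. Support for this procedure is limited to brief heating on aluminum phosphate with few antigens; repeat these checks for other antigens, aluminum hydroxide or extended storage.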